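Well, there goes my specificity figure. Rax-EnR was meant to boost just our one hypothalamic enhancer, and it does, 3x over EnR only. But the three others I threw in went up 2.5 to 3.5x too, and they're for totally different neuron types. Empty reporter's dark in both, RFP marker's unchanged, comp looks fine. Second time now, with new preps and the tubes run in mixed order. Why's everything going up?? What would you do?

My best bet is a general background rise from the fusion. A dominant-negative repressor fusion can lift even unrelated enhancers a few fold, and the EnR-only control doesn't remove that. Your dark empty reporter doesn't exclude it, because three times almost nothing is still undetectable. Repeating it with new preps and mixed order, with steady RFP and good compensation, makes a handling artifact unlikely.

Use your three other enhancers to measure that background, provided they share the backbone and Rax doesn't specifically control them or their cell types. Divide the target's fold change by theirs, and call it specific only if the ratio clearly exceeds 1 in both experiments. Yours is about 1, so report it as indistinguishable from background, however small its p-value against EnR. A modest real response could still be hidden there.

The mechanism is uncertain, but I'd consider these causes:

1. The fusion may lift transcription from your shared promoter or backbone indirectly, for example by soaking up corepressors. Lower the dose, and switch minimal promoter if the effect persists.

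2. Rax-EnR may be changing cell state. If it pushes progenitors to differentiate, several unrelated neuronal enhancers could rise together. Since EnR represses, even your intended boost is presumably indirect. Harvest earlier or use an inducible fusion to separate early regulation from changes in fate.

3. EnR alone may be lowering your baseline. Free EnR can have its own effects and may be expressed at a different level. Add a fusion with a DNA-binding mutation in the homeodomain as a control.

I'd run your target and at least one unrelated enhancer with empty expression vector, EnR alone, the binding mutant, and Rax-EnR at the current dose, a third and a tenth, keeping total DNA constant. Add a weak, detectable, non-neuronal reporter on the same backbone, and stain parallel samples for Sox2 and HuC/D.

If EnR alone falls below empty vector while the fusion matches it, the baseline is your problem. If the binding mutant also boosts, suspect corepressor titration. A rise in the non-neuronal reporter points to a general effect, whereas more neurons with only neuronal reporters rising points to differentiation. Meanwhile, check your existing files for more positive cells versus brighter ones, though that is only a hint.

If no dose or time point separates the target from the others, drop the specificity claim for this fusion. Test it instead by mutating the candidate sites in the enhancer, or by knocking down Rax and measuring the endogenous gene.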